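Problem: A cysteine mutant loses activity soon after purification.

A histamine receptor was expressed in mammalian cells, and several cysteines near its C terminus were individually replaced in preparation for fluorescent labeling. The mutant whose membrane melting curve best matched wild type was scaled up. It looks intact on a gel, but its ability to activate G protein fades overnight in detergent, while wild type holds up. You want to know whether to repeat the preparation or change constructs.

Possible cause: The substitution may have removed a palmitoylation site. Membranes can conceal the resulting instability, and they can also penalize substitutions that hardly matter in detergent. Moving to the runner-up from the same screen is therefore unreliable.

Remedy: Retrieve every functional mutant, including those you rejected. Purify a little of each, plus wild type, into the labeling detergent at identical ligand and cholesteryl hemisuccinate concentrations. Incubate at 40–42 °C, changing the temperature if wild type does not decay measurably. Collect aliquots on ice, subtract assay background, and divide each activity by its time-zero value. Select on that fraction.

Identify the acylated residue by tandem mass spectrometry of tryptic or chymotryptic digests of wild type and mutants. Palmitate adds 238.23 Da to cysteine. Leave out reduction and alkylation, since reducing agents can strip it off. Even then, it can escape detection. Restore any mapped site and substitute elsewhere.

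Confirmation: This explanation has narrow experimental support, so verify that the replacement stays active through a full labeling and measurement session.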